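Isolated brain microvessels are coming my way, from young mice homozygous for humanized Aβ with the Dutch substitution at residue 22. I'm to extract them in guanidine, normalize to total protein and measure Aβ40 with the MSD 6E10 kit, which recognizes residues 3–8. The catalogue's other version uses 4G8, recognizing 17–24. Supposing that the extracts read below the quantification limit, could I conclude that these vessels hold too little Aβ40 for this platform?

That conclusion assumes I've already used the best detector, and my only grounds would be that the other one's binding site carries a mutation. A site's sequence is just one contribution to a detection limit. Noise from the sample, masking of the site and the mixture of target forms all count, so an imperfectly matched antibody can come out ahead.

Here 6E10 has the intact site and 4G8 the altered one. By treating the first as the best case, I might abandon an age group that is perfectly measurable.

Arctic changes the same residue, and in young homozygous Arctic knock-in brain the 4G8 kit is described as the more sensitive of the two. That's a lone, unexplained report. Dutch puts a different amino acid there, and vessels aren't whole brain, so my ranking could go either way.

A low result would therefore mean only that this kit can't quantify these extracts. Before saying more, I'll put one vessel pool on both kits, starting at 1:20 from 5 M guanidine and diluting onward, with samples and standards held at 250 mM. I'll see which keeps Aβ40 quantifiable longer, requiring proportional readings and acceptable recovery of spiked Dutch peptide. Any concentration or upper bound that I report will come from a synthetic Dutch Aβ40 curve.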